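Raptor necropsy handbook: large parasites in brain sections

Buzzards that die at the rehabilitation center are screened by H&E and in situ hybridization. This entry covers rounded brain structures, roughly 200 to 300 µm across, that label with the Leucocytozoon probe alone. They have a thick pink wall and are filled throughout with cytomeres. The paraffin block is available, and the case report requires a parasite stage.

1. Withhold the label "megalomeront," because ordinary meronts crowded inside a vessel can look the same.
2. Search further levels for a central body (an enlarged host nucleus), which identifies a megalomeront.
3. Stain an adjacent section for alpha-smooth muscle actin to reveal vascular muscle or pericytes.
4. Look for a cellular lining, enclosed erythrocytes and branches, since capsules can also express actin.
5. Report "intravascular meront cluster" when staining and anatomy agree. Leave unresolved structures unstaged. These criteria rest on little evidence, so confirm agreement across sections.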